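A microbiologist would naturally assume that replacing tyrosine with phenylalanine imitates an unphosphorylated protein. Yet in one kinase governing polysaccharide production, it can imitate the phosphorylated form, probably because the missing hydroxyl also held subunits together.

Similarly, replacing phosphorylation sites with alanine in a floppy protein region can loosen a partner's hold on nearby motifs, probably because the partner touches those positions too. In both cases, a residue changed for one reason has another job.

**Worked case**

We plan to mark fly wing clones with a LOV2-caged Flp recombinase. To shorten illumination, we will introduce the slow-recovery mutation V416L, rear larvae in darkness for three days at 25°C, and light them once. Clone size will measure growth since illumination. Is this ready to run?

The plan trusts a substitution to alter just one property, although residues often support several. Here recovery corresponds to phosphorylation, and restraint of Flp may be the overlooked job. Clones founded before illumination would be oversized, exaggerating growth.

In yeast LOV2–Cre, recovery mutations often raise dark activity, and even a working variant's deactivation can change far less than in isolated LOV2. Results elsewhere are mixed, so for Flp this is a suspicion to test first. Rear the parent and several slow variants identically, with and without light. Discard those with excess dark clones or poor induction. Then compare survivors with the parent under pulses 10 and 60 seconds apart before shortening the exposure.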